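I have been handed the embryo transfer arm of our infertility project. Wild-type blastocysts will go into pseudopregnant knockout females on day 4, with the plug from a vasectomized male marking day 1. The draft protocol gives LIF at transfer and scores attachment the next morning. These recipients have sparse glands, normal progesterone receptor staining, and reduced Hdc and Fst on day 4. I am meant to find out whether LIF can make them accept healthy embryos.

Transfer controls embryo quality, but the recipient still sets the pace of priming. Low Hdc and Fst suggest that progesterone is acting weakly despite the receptor being present. If that merely slows things down, the draft delivers LIF before the uterus can use it, and I would wrongly write "cannot be rescued."

So I first need uteri from pseudopregnant knockouts on days 4 and 5, plus day 4 controls. I am looking for Ihh, Hdc and Fst to rise to control levels and Ltf to settle there. If they never do, postponing probably won't help.

If day 5 matches, I will keep the transfer date, inject 50 µg LIF intraperitoneally at 09:00 on day 5, and score blue bands and COX2 on day 6. Vehicle recipients must be collected then too, or unaided late attachment would look like rescue. Spare protein goes to a day 4 group.

This timing comes from just one naturally mated line, so my profile decides. Attachment also won't prove normal decidualization, which I will assess separately.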